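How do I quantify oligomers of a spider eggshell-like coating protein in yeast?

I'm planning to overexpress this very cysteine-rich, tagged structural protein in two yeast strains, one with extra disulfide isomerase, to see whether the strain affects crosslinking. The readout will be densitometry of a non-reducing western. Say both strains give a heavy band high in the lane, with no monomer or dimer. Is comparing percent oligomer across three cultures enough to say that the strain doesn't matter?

Give both strains' lysates the same partial reduction, so that monomer and oligomer show up together, before you compare anything. Start with β-mercaptoethanol (β-ME) at a final concentration of 4%. Lanes containing only oligomer return 100% however many cultures you grow, and for some cysteine-rich proteins that ceiling can cover up a difference. That is reason enough to test yours.

First get expression comparable between the strains. Then divide each cell pellet and lyse one half with N-ethylmaleimide (NEM), which blocks free thiols, and the other without. Keep DTT, glutathione and other reductants out of the preparation. A recipe that works in E. coli, and a reasonable first try here, is 100 mM NEM during lysis and 50 mM in washes, at pH 7.5. Clear out leftover NEM before going on, or it will use up your β-ME.

Bring everything to the same protein concentration and incubate aliquots at 0 and 4% β-ME, for the same time at the same temperature. Don't boil out of habit, as the oligomers may not survive it. Load a 10% SDS gel evenly, leaving empty lanes between treated and untreated samples because the reductant spreads sideways. Leave the wells attached for transfer.

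Use that blot to choose your condition:

- If NEM gives more monomer, include it from now on.
- If the blocked samples show a mixture without β-ME, simply compare those.
- If you need 4% to get a mixture, use 4%.
- If 4% gives only monomer, lower it, and if it gives only oligomer, raise it, always for both strains together.
- If the band never shifts, suspect aggregation.

Now run your three independent cultures per strain under that condition and compute oligomer/(monomer + dimer + oligomer) for every lane. Compare the strains on that number, calling it "oligomer remaining after treatment" if you used β-ME.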